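Why would an animal fail to do something it can do? I've been reading that mouse pups on perfectly clean bedding may freeze instead of approaching their mother, probably because nothing smells familiar. A little home bedding helps them move.

Syrian hamsters, likewise, take months to hibernate in the cold when well fed, and start much sooner when food runs short. Each tidy setup omits the circumstance that draws the response out.

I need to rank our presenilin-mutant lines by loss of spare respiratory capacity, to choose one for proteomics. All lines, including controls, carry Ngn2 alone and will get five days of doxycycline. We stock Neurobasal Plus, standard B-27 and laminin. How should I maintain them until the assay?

My default would be the kindest culture possible, but a trait can stay silent when nothing calls on it. Oxidative stress is probably my equivalent of nest odour or hunger, and B-27's antioxidants would damp it. I could end up ranking noise. The resemblance is only in the logic: the pups need something added, while I need protection removed.

Because antioxidant-rich medium can hide the mutants' deficit, I'll order B-27 minus antioxidants and use it at 2% from day 5 as every line's primary condition. I'll rank at day 20, since day 12 may be too soon without miR-9/9* and miR-124. Not every lab sees this effect, so I'll check it against sister wells in complete B-27, counting nuclei to exclude selective death.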